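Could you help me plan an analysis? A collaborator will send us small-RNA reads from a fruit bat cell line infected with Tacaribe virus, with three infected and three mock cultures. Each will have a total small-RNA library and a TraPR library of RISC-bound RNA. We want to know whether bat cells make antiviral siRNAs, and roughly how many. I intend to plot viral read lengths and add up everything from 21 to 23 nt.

Tacaribe is an arenavirus, like LCMV, so its segment ends need attention. LCMV Armstrong yields terminal reads with a non-templated 5′ G. They create a 20-nt peak in mouse spleen, and TraPR enriches them. In TraPR libraries from mouse embryonic stem cells, 21-nt terminal reads enter the window you plan to sum and may inflate it. This isn't established for your virus or host, so check for it as follows.

1. Build a joint bat and viral reference with complete termini, and see whether it already includes the extra G.
2. Map 18–32-nt reads with soft-clipping allowed. In STAR, require at least 16 matched bases and a mismatch fraction of at most 0.1.
3. Include up to three clipped bases in each read's length. Count multimappers once and express counts per million 18–32-nt reads.
4. Flag reads that start at any terminus with a non-templated 5′ G. Reverse-strand records show it as a trailing C.
5. Keep the termini, and assess 22-nt phasing on each strand in the terminal 100 nt and across each segment. The whole-segment view can hide a strong terminal signal. Any stack of end reads shares one register, so look for further 22-nt steps inward before crediting Dicer.
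6. In every replicate, compare 21–23-nt counts, length peaks and phasing with and without flagged reads. Internal reads still need length, strand and phasing checks.

The comparison tells you whether your answer depends on these reads, but not what makes them. They could be breakdown products or include true siRNAs, and filtering isn't proven to improve the estimate. Reject them as siRNAs only if they persist at similar levels in total small RNA from matched Dicer-null cells, normalized to spike-ins and viral RNA load.

If your conclusion holds both ways, use the ordinary count. If it changes, report both counts.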